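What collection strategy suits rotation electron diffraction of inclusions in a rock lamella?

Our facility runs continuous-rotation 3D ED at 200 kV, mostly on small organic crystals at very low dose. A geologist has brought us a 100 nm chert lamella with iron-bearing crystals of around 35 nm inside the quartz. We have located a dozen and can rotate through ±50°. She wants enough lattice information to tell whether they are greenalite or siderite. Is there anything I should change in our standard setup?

Yes, add an exposure that destroys the quartz lattice before you start rotating. Quartz amorphizes faster than those two minerals. Your standard dose would preserve it in every frame, and rejecting its lattice in software would still leave double-diffraction peaks at sums and differences of host and inclusion reciprocal vectors.

1. Set your scale using the 4.26 and 3.34 Å reflections of quartz away from the targets. Obtain any texture images or valence data beforehand, the latter with a defocused probe, since a crystal can keep diffracting after its chemistry changes.
2. Choose the least valuable crystal for a rehearsal. The difference in sensitivity is known from practice, with no measured thresholds.
3. Store a still frame at a known angle.
4. Irradiate the crystal and surrounding quartz at conventional TEM imaging intensity, taking occasional stills. Increase the intensity gently if needed. A fully focused probe can harm greenalite.
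5. End the exposure when only the inclusion's sharp spots remain over a halo near 4 Å. Write down flux times duration for the next crystal.
6. Check across the rotation range, especially at both ends, where the beam crosses additional quartz. Irradiate wherever host spots return.
7. Collect the rotation series at your usual low dose, blanking when idle. The detector distance and beamstop must allow you to separate peaks 0.43 nm⁻¹ apart.
8. Return to the first angle. Inclusion peaks should be where they were, and newcomers at 2.97 and 2.53 Å point to decomposition into magnetite.
9. Index several crystals. Expect 3.59, 2.79, 2.35 and 1.73 Å from siderite. For greenalite, include an edge-on view and demand both the 7.2 Å basal repeat and the roughly 23 Å superlattice that distinguishes it from its relatives.
10. Verify composition by EDS, remembering that amorphized quartz inflates silicon unless the crystal spans the lamella.

If your rehearsal crystal fades as quickly as the quartz, switch to low-dose nanobeam patterns from crystals that occupy the full thickness.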